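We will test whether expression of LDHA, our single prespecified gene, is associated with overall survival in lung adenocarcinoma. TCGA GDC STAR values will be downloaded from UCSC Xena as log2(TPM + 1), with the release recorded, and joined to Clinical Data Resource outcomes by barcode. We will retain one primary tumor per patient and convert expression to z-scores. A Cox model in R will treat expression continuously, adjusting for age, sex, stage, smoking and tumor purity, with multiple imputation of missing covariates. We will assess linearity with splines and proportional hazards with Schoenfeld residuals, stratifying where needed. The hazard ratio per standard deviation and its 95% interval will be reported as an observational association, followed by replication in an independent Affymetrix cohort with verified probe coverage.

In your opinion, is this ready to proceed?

Let us follow the LDHA measurement from tumor to hazard ratio and see what each step might add. Bulk tissue includes stromal and immune cells, which also express LDHA, so composition could masquerade as tumor biology. We already adjust for purity, and the claim does not assign the signal to any cell type. TPM makes each value relative to the rest of the transcriptome, but that is an acceptable definition of expression here. Adding one before taking logarithms distorts genes near zero, whereas LDHA is abundant enough that it hardly matters.

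The barcode join could duplicate patients or bring in normal tissue, but retaining one primary tumor per patient deals with both. Converting to z-scores changes the units without changing the evidence for association. Imputation could weaken confounder adjustment if it ignored survival, but including the event indicator and cumulative hazard is an ordinary part of doing it properly.

Adjusting for stage might remove part of a pathway through which LDHA acts. That would matter for a total causal effect, but we are estimating an association among otherwise comparable patients. With roughly 500 patients and roughly 180 deaths, we have room for these covariates and a modest spline. Stratification handles nonproportional hazards in categorical covariates, and if the residuals show that LDHA's own coefficient drifts, we would read its hazard ratio as an average over follow-up.

Finally, Affymetrix probes could pick up related dehydrogenases or LDHA pseudogenes, which is something the planned probe verification should expose. Arrays also compress the expression range, so a standard deviation will not mean exactly the same fold change in both cohorts. We can still compare direction and approximate size, which is what replication requires.

I am fairly confident that the risk of these steps producing a misleading result is low. Residual confounding remains possible, and the observational wording already allows for it. The analysis is ready, and we should go ahead as planned.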